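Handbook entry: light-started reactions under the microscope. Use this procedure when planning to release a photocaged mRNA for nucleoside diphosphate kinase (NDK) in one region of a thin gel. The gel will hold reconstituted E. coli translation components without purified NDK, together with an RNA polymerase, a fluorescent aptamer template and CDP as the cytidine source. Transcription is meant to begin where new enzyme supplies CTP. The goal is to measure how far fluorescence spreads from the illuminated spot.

Build the mix without trigger factor, repurify the other proteins and wash the ribosomes.

1. Remove trigger factor from the recipe. Its preparations can carry high NDK-like activity that resists stringent repurification, so withholding NDK alone does not ensure that unlit regions stay inactive. The evidence covers one laboratory's preparation and protocol, so treat our stocks as possible carriers. Peptide synthesis does not require it.

2. Pass the remaining proteins through two successive affinity columns in stringent buffer. Even traces of enzyme turn over substantial substrate.

3. Wash the ribosomes to lower the background further. Dilute them 20-fold in ribosome buffer with 0.33 M KCl, 1% Triton X-100 and 1 mM DTT, and pellet at 150,000 g for 2 h at 4°C. Rinse, dissolve in buffer with 30 mM KCl, and repeat.

4. Dilute tenfold in low-salt buffer and concentrate on a 30 kDa filter, three times, to clear the wash solution.

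5. Image a matching gel without NDK mRNA, because some activity remains. Subtract its signal at each time point before measuring the spread.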